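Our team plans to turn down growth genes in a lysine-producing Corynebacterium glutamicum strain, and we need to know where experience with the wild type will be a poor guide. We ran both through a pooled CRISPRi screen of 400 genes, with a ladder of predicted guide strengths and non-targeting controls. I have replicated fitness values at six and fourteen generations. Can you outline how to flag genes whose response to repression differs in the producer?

Flag a gene if the strains differ either over the whole curve or at its weak end. Relying on area between curves could falsely reassure you about your most delicate targets. Most guides against these deplete fully in both backgrounds, so the curves nearly coincide even when gentle repression harms the producer much more.

At one matched timepoint, fit each strain's log2 fitness with f(s) = B/(1 + exp(−H(s − M))), with strength s from 0 to 1, plateau B, steepness H and midpoint M. Let M fall below zero so that a curve can begin already depleted.

Define D(s) = f_producer(s) − f_wildtype(s). For all 400 genes, estimate both the mean of D and D(0), substituting the weakest shared strength if your ladder stops short of zero. Negative values mean a more sensitive producer. Use posterior draws that include replicate variation for 95% intervals, control false discoveries over both scores, and hand your team the union of the hits.

Trust D(0) only when several weak guides agree and remain countable. If they are exhausted in both strains at fourteen generations, go back to six. If they are exhausted there too, label the gene unresolved.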